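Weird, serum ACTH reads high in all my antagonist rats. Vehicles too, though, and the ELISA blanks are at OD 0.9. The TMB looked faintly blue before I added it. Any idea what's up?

Your TMB has most likely oxidized or been contaminated, since it should be essentially colorless. That raises every well, so this plate needs repeating.

1. Mix old and fresh TMB separately with stop solution in clean, uncoated wells. Yellow from only the old TMB confirms it.
2. Run blanks and a top standard with fresh TMB, kept dark and poured into a new reservoir that has never held HRP conjugate. Blanks should read below about 0.1 to 0.2.
3. If they stay high, remake the wash buffer, add washes and check the conjugate dilution. Failing that, replace the kit.

Keep your samples frozen until the blanks pass, because ACTH degrades readily. For future bleeds, chilled EDTA plasma preserves it better than serum.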